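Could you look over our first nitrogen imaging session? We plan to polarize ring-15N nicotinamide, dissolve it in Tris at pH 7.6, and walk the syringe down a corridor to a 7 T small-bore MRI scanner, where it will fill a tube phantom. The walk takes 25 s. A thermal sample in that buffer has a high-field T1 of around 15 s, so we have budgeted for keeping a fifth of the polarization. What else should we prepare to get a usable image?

Change the dissolution medium before anything else. Your budget uses the high-field T1, but in the corridor a neutral sample relaxes with a T1 of perhaps 2–3 s. Survival follows exp(−t/T1), leaving practically nothing to image.

1. Make up 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH in ordinary water, adjusted to pH 13. Keep base out of the nicotinamide stock, where it would cause hydrolysis.
2. Check that a practice dissolution comes out at pH 12–13. Do not settle for pH 8–9, because the lifetime continues to lengthen even that far above the ring pKa of 3.35.
3. Carry the syringe as it is, with no magnetic carrier or protective additive. Skip D2O, which fails at neutral pH and can cost lifetime and polarization in base.
4. Fill an alkali-resistant phantom without neutralizing, and locate the resonance near 300 ppm before imaging.

This advice rests on few replicates, and not every site agrees. Record a simple spectrum after the same walk with each buffer to confirm the benefit on your scanner.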